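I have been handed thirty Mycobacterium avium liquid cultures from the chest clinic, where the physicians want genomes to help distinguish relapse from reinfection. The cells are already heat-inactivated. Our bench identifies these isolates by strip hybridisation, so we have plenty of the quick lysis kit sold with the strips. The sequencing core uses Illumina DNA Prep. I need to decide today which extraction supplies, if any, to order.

Alkaline lysates of tuberculosis cultures can, once purified, give libraries comparable to CTAB extracts, even though alkali denatures DNA and tagmentation needs double strands. Rejecting our GenoLyse kit on chemistry alone would therefore be premature. I will lyse a few cultures, ethanol-precipitate the supernatants, and clean them with an equal volume of AMPure XP beads. Yield can look good in unusable extracts, so I will screen with a roughly 600 bp mycobacterial PCR. The tuberculosis evidence is thin and may not transfer, so I will compare libraries, mapping and depth against CTAB before ordering.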